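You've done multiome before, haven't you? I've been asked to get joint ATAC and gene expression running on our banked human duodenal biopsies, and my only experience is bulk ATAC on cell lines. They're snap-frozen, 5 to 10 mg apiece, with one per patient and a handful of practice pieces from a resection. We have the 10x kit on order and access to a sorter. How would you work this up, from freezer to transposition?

I haven't done bench work myself, but I'd follow 10x's complex tissue multiome protocol: lyse, sort, then permeabilise. Practise on biopsy-sized resection pieces first, because duodenal RNases and low yield are the main risks.

Without thawing, homogenise in 300 to 500 µl of cold 10 mM Tris pH 7.4, 10 mM NaCl, 3 mM MgCl2 and 0.1% NP-40 substitute. Include 1 mM DTT and 1 U/µl RNase inhibitor throughout. Compare three and five minutes of lysis, filter at 40 µm, then wash in PBS with 1% BSA at 500 g for five minutes at 4°C, using a swinging bucket.

Try one practice piece with no NP-40 or lysis incubation too, since thawing and mincing can free nuclei from fragile digestive tissue, leaving detergent to damage them. Duodenum may still need it, so compare intact nuclei per milligram, and keep the later permeabilisation either way.

Sort 7-AAD-positive singlets through a 100 µm nozzle into BSA and inhibitor, avoiding DAPI, which can disturb the ATAC. Permeabilise for two minutes in the protocol's 0.1x lysis buffer, wash, and resuspend in diluted Nuclei Buffer. Check for smooth outlines at 40x or higher, count fluorescently and transpose immediately. The reaction takes 5 µl, so you need at least 3,200 nuclei/µl to target 10,000.

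Expect to lose half or more after sorting. If yields are poor, skip the sort for clean preps, or pool patients and demultiplex by genotype, using your own reference genotypes to identify them. Sequence one practice run before touching patient tissue, and check RNA complexity and TSS enrichment, since attractive nuclei can still hold degraded RNA.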